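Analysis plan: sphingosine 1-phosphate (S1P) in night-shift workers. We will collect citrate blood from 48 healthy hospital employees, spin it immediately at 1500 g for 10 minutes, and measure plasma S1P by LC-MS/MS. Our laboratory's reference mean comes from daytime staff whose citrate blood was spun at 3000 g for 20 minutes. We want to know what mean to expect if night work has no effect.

We will count residual platelets under both protocols first, because removal varies between laboratories and platelet-rich plasma reads much higher. Only if counts confirm removal will we expect our mean somewhat below the reference, provisionally 0.9 times it. Assuming that gentler spins always read higher overlooks a slight rise after long, hard spins, possibly from compressed erythrocytes. Findings differ between laboratories, so we will replace that guess by splitting fresh blood between protocols and multiplying the reference mean by exp(mean(ln(new/reference))), with a confidence interval.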